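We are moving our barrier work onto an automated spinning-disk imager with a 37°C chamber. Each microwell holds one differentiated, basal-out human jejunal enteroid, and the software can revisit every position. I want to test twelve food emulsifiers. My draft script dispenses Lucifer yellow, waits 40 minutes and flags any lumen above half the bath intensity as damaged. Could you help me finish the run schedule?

Change the flagging rule first, because it could condemn your healthiest enteroids. Their apical membranes face inward, where an efflux pump, probably BCRP, can fill a tight lumen with this dye. Use the revisiting feature to find out whether each lumen stays filled.

Begin with a vehicle-only plate. Support for this behavior is slim and labs disagree, so check that your lumens brighten and note when they plateau.

For the full run, dispense dye to 100 µM in calcium-containing medium and allow about 30 minutes for loading. Record a baseline, add emulsifiers, and revisit around 40 positions per condition over 90 minutes. Have the script calculate R = lumen/adjacent bath and report R(t)/R(0). Then dispense enough EDTA to exceed the calcium and magnesium, and image 30 minutes later. R should drop toward one.

Pass enteroids that load, retain and release, with the threshold placed between your vehicle and EDTA distributions. Label those that never fill as unresolved. Since emulsifiers may affect transporters, retest with the bath dye washed out, and include wells loaded with the BCRP inhibitor Ko143.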